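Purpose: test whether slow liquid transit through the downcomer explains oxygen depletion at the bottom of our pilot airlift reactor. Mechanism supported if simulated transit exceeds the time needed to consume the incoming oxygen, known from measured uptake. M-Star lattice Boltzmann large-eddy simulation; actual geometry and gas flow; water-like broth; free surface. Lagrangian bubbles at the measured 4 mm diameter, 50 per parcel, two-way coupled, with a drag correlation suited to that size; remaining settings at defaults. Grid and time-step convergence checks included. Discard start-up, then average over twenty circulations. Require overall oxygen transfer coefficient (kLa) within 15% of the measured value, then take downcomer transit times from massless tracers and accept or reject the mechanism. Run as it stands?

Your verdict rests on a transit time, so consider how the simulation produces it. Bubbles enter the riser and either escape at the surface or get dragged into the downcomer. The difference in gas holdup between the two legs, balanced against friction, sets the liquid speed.

In the model, though, the liquid feels that gas only through the force each parcel hands back to it. Does one parcel deliver the force of all fifty bubbles? If it delivers less, the loop will run slowly despite the correct gas flow, and you could accept slow transit as the cause because of a numerical setting.

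Your checks could all pass in that event. Every grid and time step shares the same coupling rule, and kLa mainly follows holdup, which is fairly insensitive to liquid speed when bubble slip accounts for much of the rise.

Nothing in your description reveals which rule applies. Limited experimental testing of M-Star indicates that its default has been to multiply one bubble's force by the square root of the parcel count, giving about a seventh of the proper push here. In a pilot airlift, expect something like half the circulation speed with a nearly unchanged kLa.

So change the setup before running. Look up the third-law coupling exponent and set it to 1, then confirm on a short case with one bubble per parcel that downcomer velocity matches. With that agreement in hand, use the tracer times to judge the mechanism.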